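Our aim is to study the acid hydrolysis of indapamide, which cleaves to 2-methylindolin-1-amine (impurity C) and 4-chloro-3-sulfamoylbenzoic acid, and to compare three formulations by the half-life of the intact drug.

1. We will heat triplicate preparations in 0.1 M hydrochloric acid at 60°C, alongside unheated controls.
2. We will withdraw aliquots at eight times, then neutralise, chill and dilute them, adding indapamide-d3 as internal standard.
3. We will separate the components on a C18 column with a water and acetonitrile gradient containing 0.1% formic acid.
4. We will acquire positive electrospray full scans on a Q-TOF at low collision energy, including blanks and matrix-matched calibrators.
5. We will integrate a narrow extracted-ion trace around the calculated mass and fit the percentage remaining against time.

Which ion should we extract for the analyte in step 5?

The half-life refers to intact indapamide, so I need an ion that disappears when the drug is cleaved. Its formula is C16H16ClN3O3S, which gives a monoisotopic mass of 365.0601 and a protonated ion at m/z 366.0674.

Indapamide fragments readily to m/z 132.081, which may be a tempting peak even at low collision energy. But the heated aliquots will also contain impurity C, whose protonated ion at 149.107 can lose ammonia to give the same fragment. Any chromatographic overlap would then count product as drug and lengthen the apparent half-life. Neither hydrolysis product is heavy enough to give the intact ion.

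I next wonder whether a constant share of the drug reaches the detector in that protonated form. Some will break up in the source, and some may appear as the sodium adduct at 388.049, especially if sodium hydroxide is used for neutralisation. Excipients could also suppress the three formulations differently. However, most salt should elute well before the drug, and indapamide-d3 should fragment, form adducts and be suppressed almost identically. With matrix-matched calibrators as well, I expect the area ratio to remain reliable.

Oxidation of the indoline to the indole could add a species at 364.052, whose chlorine-37 peak falls at 366.049. That is about 50 ppm from the analyte, so a narrow window and the C18 separation should exclude it. Oxidation in the source would affect the internal standard too, while oxidation in the flask is a real loss of intact drug and belongs in the half-life.

The remaining overlap is the drug's own isotope peak near 369.068, about 50 ppm below the internal standard at 369.086. A Q-TOF with modest resolution may not fully separate them, which would matter most in the early, concentrated samples. My one precaution would be to inject the top calibrator without internal standard and confirm that it contributes negligibly to that trace.

I'm confident the usual choice is right. Extract protonated indapamide at m/z 366.0674, within about 10 ppm either side, and fit the time course using its ratio to indapamide-d3 at m/z 369.0862.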